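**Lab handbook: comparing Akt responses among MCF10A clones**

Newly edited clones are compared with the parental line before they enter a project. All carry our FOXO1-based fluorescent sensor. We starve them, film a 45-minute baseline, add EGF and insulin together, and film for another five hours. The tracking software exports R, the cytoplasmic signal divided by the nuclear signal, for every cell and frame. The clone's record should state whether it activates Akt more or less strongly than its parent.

1. Include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses. Agreement between distinct inhibitors helps identify which signal belongs to Akt.
2. **Leave the first hour unscored.** Its peak includes Akt-independent export that survives baseline correction and could distort the ranking. Inhibited wells should rise temporarily and then stay low, so a bump alone is no reason to discard the drug.
3. At each frame, divide each inhibitor's population median change from baseline by the vehicle's. Begin scoring once both fractions remain near zero, because the response is then Akt-dependent. Ninety minutes is a reasonable default.
4. End dividing cells' tracks about 75 minutes before R plunges at mitosis, since shape changes corrupt the ratio.
5. Subtract each cell's baseline median from its median over the chosen window, such as 90-300 minutes. Use one window for all clones so that scores are comparable.
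6. If traces crowd against a ceiling, reduce the stimulus or film longer, because saturation can hide differences for hours.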